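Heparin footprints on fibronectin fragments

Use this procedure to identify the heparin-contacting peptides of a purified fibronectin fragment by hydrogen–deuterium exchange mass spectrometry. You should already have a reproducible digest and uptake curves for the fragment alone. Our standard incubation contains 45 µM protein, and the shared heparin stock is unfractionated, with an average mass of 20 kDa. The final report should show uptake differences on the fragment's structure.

A quick map at saturation could mark the whole fragment as the binding site while losing the peptides that matter. Long chains engage several proteins rather indiscriminately, and equal molar amounts can already obscure the footprint.

1. Mix five proteins per chain first, to help keep protection local. Set up 2:1 and protein-only tubes for comparison. Heparin (mg/mL) is protein (µM) × chain mass (kDa) / (1000 × ratio), so use 0.18 and 0.45 mg/mL.
2. Test complex formation by gel filtration in labeling buffer, because binding is sensitive to salt.
3. Pilot every tube with deuterium, including a 10-second point. Undeuterated runs cannot show protection, and long exposures may miss it.
4. Inspect coverage and envelopes, since averaging hides mixed populations.
5. Select the minimum heparin giving a reproducible local difference with good coverage. Decrease it when peptides vanish or everything is protected, and increase it gently when nothing changes. Always check this, as 5:1 rests on little evidence and success varies between groups.
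6. Report positive patches that strengthen with dose as candidates for mutagenesis. Do not rule out unchanged regions, because binding may be incomplete.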